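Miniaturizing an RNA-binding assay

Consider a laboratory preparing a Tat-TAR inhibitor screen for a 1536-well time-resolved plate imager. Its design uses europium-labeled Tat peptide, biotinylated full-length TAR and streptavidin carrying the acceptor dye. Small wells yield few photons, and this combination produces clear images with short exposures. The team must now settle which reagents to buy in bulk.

On any instrument, a screen needs signal that inhibitors can remove. Streptavidin detection of Tat-TAR can be intense yet mostly nonspecific, whichever partner bears biotin and whichever fluorophore streptavidin carries. Long TAR also adds bulge-independent signal.

Before purchasing, challenge each design separately with bulge-deleted RNA, arginine-substituted peptide and tenfold unlabeled competitor. Accept it only if each removes most signal above the no-peptide blank. Include FLAG-Tat with europium anti-FLAG and a short Cy5 hairpin, which is fainter but displaceable. Buffers and linkers may change the outcome, so compare under your screening conditions.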